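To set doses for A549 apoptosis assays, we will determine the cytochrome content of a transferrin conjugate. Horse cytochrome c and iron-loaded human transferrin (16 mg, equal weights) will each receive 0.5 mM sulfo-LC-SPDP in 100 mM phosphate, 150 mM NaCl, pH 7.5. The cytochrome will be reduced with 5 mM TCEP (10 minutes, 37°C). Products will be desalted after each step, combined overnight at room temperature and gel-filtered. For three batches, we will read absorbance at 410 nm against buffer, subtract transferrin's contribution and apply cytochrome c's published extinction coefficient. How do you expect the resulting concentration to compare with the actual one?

The published coefficient, about 106 per millimolar per centimetre at 410 nm, describes free, native cytochrome c, usually in its oxidised form. Applying it to a conjugate assumes that the haem remains with the protein, that its spectrum is similar, and that other absorbers are accounted for.

The most obvious concern is TCEP, which can reduce the haem iron as well as the linker disulfide. Reduction strengthens the Soret band and moves it from about 409 to 415 nm. However, the oxidised and reduced spectra cross very close to 410 nm, so even substantial reduction changes this reading little. A small wavelength error would probably cost only a few percent.

The chemistry could also disturb the haem environment. The haem is covalently held by thioether bonds, which TCEP does not cleave, and horse cytochrome c has no structural disulfides. Sulfo-LC-SPDP modifies surface lysines, and 0.5 mM reagent against milligram quantities of protein at pH 7.5 should give modest labelling. A large change in the coefficient would require widespread unfolding or haem damage, which is unlikely under these conditions.

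Finally, other material could contribute absorbance. Iron-loaded transferrin absorbs at 410 nm, but only at roughly a few percent of cytochrome's level per mole, so even an imperfect subtraction has little effect. The released pyridine-2-thione absorbs mainly near 343 nm and is removed by gel filtration. A suitable sizing column also readily separates free cytochrome and its dimers, about 12 and 25 kDa, from conjugates of 90 kDa or more.

The calculated concentration should therefore be close to the actual cytochrome concentration, as a rough estimate within 5–10%, with no substantial bias in either direction. It is a suitable basis for setting the A549 doses as cytochrome c equivalents.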